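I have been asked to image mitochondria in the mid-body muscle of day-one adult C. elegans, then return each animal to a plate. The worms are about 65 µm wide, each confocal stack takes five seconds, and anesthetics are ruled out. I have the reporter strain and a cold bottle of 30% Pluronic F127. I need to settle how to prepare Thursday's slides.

Stacks taken in gel alone would show motion smear as mitochondrial shape, because adults travel roughly 120 µm in five seconds. Even 40 µm spacers leave about 25 µm. Reaching 1–2 µm takes firm friction against glass, with the worms flattened to half their diameter or slightly less. I will mix 30 µm polystyrene beads into the cold gel, press the coverslip onto a single bead layer, and let it set. Adults tolerate ten minutes of this well. Results vary between labs, so I will check a short time-lapse first.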